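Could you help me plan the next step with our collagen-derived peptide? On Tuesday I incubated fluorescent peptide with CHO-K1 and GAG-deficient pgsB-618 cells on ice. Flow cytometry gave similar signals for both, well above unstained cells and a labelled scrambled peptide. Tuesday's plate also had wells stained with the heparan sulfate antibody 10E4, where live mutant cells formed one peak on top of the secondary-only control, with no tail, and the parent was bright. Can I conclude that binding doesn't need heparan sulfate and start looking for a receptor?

Yes, you can. Equal binding misleads when a mutant culture contains cells that make heparan sulfate (HS), which can happen even at low passage. Those cells bind like the parent and shrink the difference between the lines. Your 10E4 wells exclude this, because they show cell by cell that the mutant was negative and the parent positive on the day of the assay. There is no reason to subclone, and the scrambled peptide shows that the shared signal exceeds assay background.

I would proceed as follows.

1. Subtract each line's unstained median fluorescence from its peptide median, and report both values with the histograms.
2. Describe binding as HS-independent under these conditions. Keep to that wording, since the antibody tells you nothing about other GAGs, sialylated glycans or sulfated lipids.
3. Titrate the peptide on ice to see whether binding saturates, and test whether excess unlabelled peptide competes.
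4. If binding is saturable and can be competed, begin testing candidate receptors with blocking antibodies or knockdown.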